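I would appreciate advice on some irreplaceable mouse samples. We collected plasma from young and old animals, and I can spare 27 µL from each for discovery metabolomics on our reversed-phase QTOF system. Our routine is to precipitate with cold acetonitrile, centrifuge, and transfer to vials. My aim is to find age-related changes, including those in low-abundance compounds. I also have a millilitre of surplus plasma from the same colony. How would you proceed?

Spend the surplus on testing one change, which is making the plasma 1% (v/v) in formic acid ahead of precipitation. Acetonitrile alone clears protein well but may take bound metabolites with it. That mechanism is only a likely one, and the supporting evidence is narrow, so your own pilot should decide.

Prepare ten 27 µL aliquots and extract five by your routine. To each of the others, add 3 µL of 10% aqueous formic acid, vortex for 30 seconds, and rest briefly on ice, timing all tubes alike. Follow with 120 µL of cold acetonitrile, vortex, chill for half an hour, and centrifuge cold at 16,000 × g for 15 minutes.

Run both polarities and calculate each feature's coefficient of variation as 100 × standard deviation / mean. Adopt the change if signals grow, more features fall below 30% and 5%, and your important compounds are preserved. Both modes should gain intensity, while precision should improve mainly in positive mode.

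Decide before thawing the precious tubes. A smaller acid dose falls short, and weak extracts cannot be rescued by acidifying the vials afterwards.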